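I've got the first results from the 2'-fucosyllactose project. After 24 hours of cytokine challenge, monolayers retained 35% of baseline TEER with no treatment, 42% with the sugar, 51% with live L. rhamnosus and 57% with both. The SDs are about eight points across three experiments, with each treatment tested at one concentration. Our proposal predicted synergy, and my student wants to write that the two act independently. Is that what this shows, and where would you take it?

Not quite. The results are consistent with an additive effect, but they don't show that the two act independently. The sugar adds 7 points and the bacteria add 16, predicting 58% together, and you saw 57%. So there's no sign of synergy, but with three experiments and those SDs, the 95% interval on the interaction is roughly 20 points either way, unless much of the scatter is shared between wells in a run. Even the sugar's own effect is uncertain. Independence also implies separate mechanisms, and two agents working through one pathway can add up just as neatly.

Your student could write: "The combination gave the highest mean TEER retention, consistent with an additive effect, with no evidence of synergy at the concentrations tested." Support that with a two-way ANOVA, with experiment as a block, and report the interaction with its confidence interval. Blocking may tighten it considerably.

Next, I'd check whether your strain can use 2'-fucosyllactose at all, since L. rhamnosus generally grows poorly on it. Compare growth and acidification in sugar-free broth with 2'-fucosyllactose, glucose or nothing added. It takes a couple of days and tests the most obvious basis for synergy.

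If it does grow, pregrow it on the sugar and try low-glucose medium apically, because ordinary culture medium gives it little reason to use anything else. Then run a dose grid under cytokine challenge, say 0, 0.5, 2 and 8 mg/mL sugar against no bacteria and tenfold steps from 10⁴ to 10⁸ cfu/mL, choosing your definition of synergy beforehand. Keep the low doses even if bacteria alone do little there. Overnight synergy can peak near 10⁵ and vanish above 10⁷, perhaps because a heavy inoculum grows dense with or without the sugar, though that may not hold for your sugar and cytokines. Include lactose as a specificity control, check the final pH and counts, and confirm the key conditions with FITC-dextran flux.

If it doesn't grow, I'd either add a few repeats to establish whether the sugar improves on bacteria alone, or switch to a known user such as Bifidobacterium longum subsp. infantis if synergy is central to the project. An additive benefit would still be a useful result.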